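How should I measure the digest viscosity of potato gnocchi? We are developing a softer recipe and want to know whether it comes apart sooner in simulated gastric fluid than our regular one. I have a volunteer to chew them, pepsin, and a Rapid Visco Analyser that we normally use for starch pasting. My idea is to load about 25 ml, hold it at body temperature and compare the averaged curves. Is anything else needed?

A viscosity trace represents the digest only if the cup's contents are being mixed. A sticky mouthful can simply ride around on the paddle, because the smooth wall gives it nothing to tear against.

Keep your normal paddle and add baffles. Stick three plastic strips, 1 × 1 × 50 mm, upright inside the cup, a third of a turn apart. Clearance drops from 1.9 mm to about 1 mm. Make sure nothing rubs and the strips hold in warm acid.

Weigh out enough bolus to supply 3.1 g of dry matter, add water to 25% solids, and mix 1:1 with gastric fluid containing pepsin and enough acid for pH 3. Record each second for two hours at 120 rpm and 37 °C.

Don't average away the spikes. They are probably pieces catching between paddle and strip, so earlier quieting suggests faster disintegration, without telling you fragment size or number. Compare final baselines separately, as relative viscosities.

These settings come from cereal foods, so pilot your gnocchi. Look for a riding lump, then neutralise with bicarbonate and wet-sieve that day to confirm breakdown.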